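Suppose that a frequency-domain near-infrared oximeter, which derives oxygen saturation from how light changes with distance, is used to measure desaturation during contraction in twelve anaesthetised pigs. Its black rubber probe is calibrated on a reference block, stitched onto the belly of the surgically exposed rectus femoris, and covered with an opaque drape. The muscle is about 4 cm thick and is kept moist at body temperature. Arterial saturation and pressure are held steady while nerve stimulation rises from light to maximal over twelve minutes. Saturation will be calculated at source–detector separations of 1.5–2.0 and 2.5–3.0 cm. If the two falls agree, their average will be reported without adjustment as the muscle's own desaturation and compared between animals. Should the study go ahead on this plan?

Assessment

Skin and fat are normally the main reason a near-infrared reading understates muscle desaturation. They contribute a signal that changes little during contraction, and their thickness varies between subjects. Agreement between two distances would not necessarily exclude that bias. Here, though, the probe sits directly on exposed muscle, so those layers are absent and there is nothing of that kind to correct.

Could the light instead reach tissue underneath? Sampling depth is roughly half the source–detector separation or less, giving about 1.5 cm at the widest spacing. That is well within a 4 cm muscle, even with some change in shape during contraction. At the other extreme, the shortest spacing must be long enough for light to become diffuse. Light loses its original direction within about two millimetres in muscle, so 1.5 cm is adequate. Both distance pairs should therefore sample the same muscle, making their average reasonable when they agree.

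Contraction could also move the probe or alter scattering. Stitching limits movement, and a calculation based on slopes across distance cancels coupling changes common to the light paths. Frequency-domain measurement estimates scattering separately from absorption, so it needn't be assumed constant over time or between pigs. The black rubber suppresses light travelling along the surface, while the drape excludes room light.

That leaves whether the fall belongs to the muscle physiologically. Steady arterial saturation and pressure remove the main systemic explanations, and warmth and moisture guard against surface cooling and drying over the twelve minutes. Maximal contraction may squeeze vessels and restrict flow, but the resulting desaturation is real. Myoglobin contributes alongside haemoglobin because their spectra are nearly identical. That would matter for a claim about blood alone, but both pigments lie within the muscle whose desaturation is being reported.

I am confident that the study can go ahead as planned, with the two falls averaged when they agree, reported without adjustment and compared between animals.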